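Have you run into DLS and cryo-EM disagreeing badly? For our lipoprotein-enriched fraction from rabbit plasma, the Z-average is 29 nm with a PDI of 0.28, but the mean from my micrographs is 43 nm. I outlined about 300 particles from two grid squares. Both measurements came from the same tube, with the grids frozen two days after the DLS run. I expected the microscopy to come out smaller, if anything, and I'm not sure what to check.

My best bet is that the micrographs overrepresent the large particles. Your expectation is right, since DLS is weighted towards large particles and a number mean should normally fall below it. A PDI of 0.28 indicates a broad mixture, though, and HDL at around 10 nm and plasma proteins contribute to the scattering while being easy to miss by eye. Ice also sorts particles by size, with larger ones collecting in thicker areas, so two squares can mislead badly.

Start with the images you have. Plot diameters by square and by distance from the hole edge, then outline every particle in a few good fields. A histogram that stops abruptly near 20 to 30 nm suggests you're missing the small ones, while differences between locations point to sorting. The remedy for sorting is to sample around ten squares across two grids, covering a range of ice thicknesses. Large triglyceride-rich particles can also flatten in thin ice and look wider, which a 30 to 45 degree tilt should reveal.

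If you enriched with a 100 kDa filter, look for a grainy background too. Even after washing, retained plasma protein can obscure LDL while VLDL stays visible, pushing your mean up. How much gets missed is uncertain, so check by imaging equal amounts of purified LDL in buffer and spiked into your fraction. If it's masked, try density ultracentrifugation before sizing. Avoid 35 nm size exclusion columns for this, as they deplete LDL and HDL along with the protein.

The next possibility is that the sample changed over those two days, through fusion or aggregation. Rerun DLS on the same tube, in triplicate at the original settings. If it's now well above 29 nm, the sample is unstable, although the extra storage time leaves it uncertain when that happened. Next time, measure and freeze within the same hour, and keep the stock at 4 °C with about 1 mM EDTA.

Also spend five minutes on the scale. Check the pixel size against any binning, and make sure your outlines exclude the bright defocus fringe. On the DLS side, confirm the temperature and viscosity settings, and look at the intensity distribution, because a Z-average can sit between two populations and describe neither.

If it's still unresolved, size exclusion on Superose 6 with cholesterol measured across the fractions will show the balance of VLDL, LDL and HDL, and you can compare both methods on a single peak.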